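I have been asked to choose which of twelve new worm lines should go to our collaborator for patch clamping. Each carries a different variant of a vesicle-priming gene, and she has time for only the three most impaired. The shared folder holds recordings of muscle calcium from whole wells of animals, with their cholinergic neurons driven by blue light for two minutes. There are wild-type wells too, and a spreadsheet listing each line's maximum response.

I should shortlist by how far the signal fades during illumination. Badly impaired priming can still give a normal maximum, probably through more excitable muscle, so the spreadsheet could hide our best candidates. After removing the blue-light offset, I will divide each baseline-subtracted trace by its peak and average over 90–120 seconds. Lines falling furthest below wild type go first. That score is unvalidated, so I will check it on independent controls, and inspect weak or late responses separately, since scaling can make them look sustained.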